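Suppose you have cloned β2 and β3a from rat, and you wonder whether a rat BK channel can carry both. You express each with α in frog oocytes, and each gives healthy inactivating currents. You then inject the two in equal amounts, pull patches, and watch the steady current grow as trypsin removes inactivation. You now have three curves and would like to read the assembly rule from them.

Before you can, you must learn what proportions reached the channels. Expression alone does not predict success in competition. Human β2 masks an equal dose of mouse β3a, although that β3a is potent and inactivates faster. Nobody knows why, so your rat pair needs its own calibration.

Hold β2 about equal to α, and start with β3a excesses of 4, 8, 12 and 24, using common stocks and one oocyte batch. Move that range if the tails are never intermediate. Now weight the injected amounts by one unknown factor, s, so that the effective β2 fraction is p = sQ2/(sQ2 + Q3).

Your single-subunit curves, normalized after complete digestion, should follow [1 − exp(−t/τ)]^4 with clearly different time constants. Call the surviving domain fractions, exp(−t/τ), a for β2 and b for β3a. Random mixing predicts [1 − pa − (1 − p)b]^4, and segregation predicts p(1 − a)^4 + (1 − p)(1 − b)^4. Fit each to the entire series, adjusting only s. Favor the model for which one value works at every dose.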